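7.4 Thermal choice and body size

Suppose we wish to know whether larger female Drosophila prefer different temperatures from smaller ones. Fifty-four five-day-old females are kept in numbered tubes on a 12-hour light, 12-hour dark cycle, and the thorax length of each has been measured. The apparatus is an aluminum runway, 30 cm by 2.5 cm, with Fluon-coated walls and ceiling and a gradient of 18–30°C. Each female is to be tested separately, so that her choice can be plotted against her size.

Give each female three undisturbed minutes on the runway, and record one temperature at the spot where she sits. By then an isolated fly has normally settled, and neither tracking nor another 10–20 minutes appreciably changes the answer.

Allow ten minutes for the gradient to equilibrate, with constant lighting, a room near 25°C and 50–65% humidity. Test in random order, rechecking the gradient between flies. Verify infrared readings with a contact probe, since bare metal and plastic lids distort them.

Confine testing to a fixed two-hour period in mid-afternoon, because preferred temperature increases over the day. Capacity equals window length divided by trial plus handling time. With 1.5 minutes of handling, this is 120/4.5, or 26 flies, so allow two full sessions and a brief third. The 25-minute wait typical of group assays would require fourteen sessions, or long days that mix time of day into the size comparison.

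The short timing has had little independent validation. Confirm it locally at 3, 10 and 20 minutes, extending trials only if the drift would matter.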